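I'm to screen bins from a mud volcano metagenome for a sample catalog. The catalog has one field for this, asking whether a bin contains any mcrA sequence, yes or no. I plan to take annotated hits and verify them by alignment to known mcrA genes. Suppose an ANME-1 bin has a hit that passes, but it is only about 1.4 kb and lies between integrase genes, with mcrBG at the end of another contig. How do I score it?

That layout would slow me down if I were counting copies, mapping the operon or picking its alpha subunit. ANME-1 bins with a truncated mcrA between integrases can hold a further, unannotated piece beside mcrBG, quite possibly part of a complete copy. For those jobs I would search the raw DNA at that contig end before believing the gene list.

But the field asks only whether any mcrA sequence is present, and a verified short mcrA meets that definition. If I found another fragment, the answer would be yes. If I found nothing, it would still be yes. Neither the number of loci nor their arrangement can move this bin into the other category, so the extra search would buy the catalog nothing.

The check that matters is the one already planned, which establishes that the hit really is mcrA. I'll keep the locus tag and alignment as support for the entry, score the bin as positive, and go on to the next one.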